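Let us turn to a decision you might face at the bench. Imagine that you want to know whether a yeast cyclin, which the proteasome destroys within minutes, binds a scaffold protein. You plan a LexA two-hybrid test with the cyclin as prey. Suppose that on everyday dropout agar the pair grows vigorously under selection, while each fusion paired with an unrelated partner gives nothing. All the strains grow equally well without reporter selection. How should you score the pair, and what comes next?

You score it as positive, and you carry on with everyday agar.

Some of you will have paused at the cyclin's short life, so let us recall when that causes trouble. A growth assay can overlook an interaction if the proteasome rapidly removes one partner. The known example is Tco89 with Rts3 in the split-ubiquitin system. Ordinary plates show nothing, whereas plates with MG-132, DMSO and SDS show a signal, probably because more Rts3 survives. That is why a negative with an unstable partner deserves a controlled retest.

Now look at our example. The pair grows, and its controls do not. However quickly the cyclin is being destroyed, the cells hold enough of it to give an answer. An inhibitor mixture would add drug effects to interpret when you already have the signal you need.

So finish the job in the usual way. First, take several independent transformants of the pair, along with both negative controls and a known positive pair. Second, grow them under selection for the plasmids, wash them, and bring them to equal density. Third, spot a dilution series on ordinary selective and growth-control plates. Fourth, incubate them together at 30°C and photograph them on the same day, typically the third. Fifth, check that growth is even on the control plate and that only the test pair and the positive control grow under selection. Sixth, confirm by immunoblot that the unrelated partners are expressed, since that is what makes them meaningful controls.

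If you then want to know whether the proteins associate at their native levels, move on to an independent method such as co-immunoprecipitation. For the question we asked today, report a two-hybrid interaction and keep the plates as they are.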